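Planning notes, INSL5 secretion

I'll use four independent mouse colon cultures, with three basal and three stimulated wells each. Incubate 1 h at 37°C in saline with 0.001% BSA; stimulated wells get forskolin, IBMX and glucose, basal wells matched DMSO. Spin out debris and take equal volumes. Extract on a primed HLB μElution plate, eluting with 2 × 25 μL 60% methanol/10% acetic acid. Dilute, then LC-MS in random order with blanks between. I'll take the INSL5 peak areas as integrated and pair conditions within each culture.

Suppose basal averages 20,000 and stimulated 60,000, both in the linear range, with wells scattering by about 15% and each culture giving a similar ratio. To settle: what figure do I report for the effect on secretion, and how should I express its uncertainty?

I will report a 3.0-fold increase in INSL5 secretion over basal, with a 95% confidence interval calculated across cultures (n = 4).

For each culture, I will divide the mean stimulated area by the mean basal area and take the natural log. The interval is the mean log ratio ± 3.18 standard errors, back-transformed. Scatter of 15% in triplicates implies about 12% error per ratio and 6% on the mean, so I expect roughly 2.5- to 3.6-fold. The final interval will come from the four observed ratios, which I will also plot.

Could uneven extraction recovery distort this? Both conditions have essentially the same matrix and pass through the same plate, so shared losses cancel in the ratio. Random differences in recovery are already included in the 15% scatter, which is small beside a 200% increase repeated in every culture. There is no good reason for the additives to triple recovery, so the areas can be used as integrated.

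The reported figure is the response to forskolin, IBMX and glucose together over one hour.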